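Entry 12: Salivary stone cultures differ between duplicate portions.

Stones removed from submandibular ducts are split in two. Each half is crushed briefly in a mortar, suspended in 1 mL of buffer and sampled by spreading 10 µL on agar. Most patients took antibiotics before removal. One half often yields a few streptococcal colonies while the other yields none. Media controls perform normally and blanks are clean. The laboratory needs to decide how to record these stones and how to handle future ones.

This pattern arises when very few free cells reach the plate. Each colony stands for 100 colony-forming units per mL, so chance, uneven colonization or slightly coarser crushing can separate growth from no growth. Organisms still enclosed in mineral go uncounted, and repeating the same crush leaves that problem in place.

Remedy: Improve release by bead beating. Put a weighed piece in a reinforced tube with metal beads and 1 mL of sterile buffer. Run one 15-second cycle at about 8,000 rpm, adjusting on spare material to the shortest run that gives a slurry. Such a short cycle appears to cost fewer cells than it liberates. Plate 10 µL, incubate for 48–72 hours at 37°C in 5% carbon dioxide, and identify every colony type.

Record the existing discordant stones as low-count growth, bearing in mind that saliva can contaminate their surfaces.

Verification: Support for beating is limited and comes from kidney stones. Randomize halves of equal mass between mortar and beads, keep running blanks, and see whether the disagreements consistently favor one method.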